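**Handout: What a default condition can hide**

A hasty reader, seeing carboxylated yeast mannan give little signal with human mannan-binding lectin, would put the whole loss down to damaged binding sites. Yet extra calcium restores part of that signal, possibly by screening charge, while leaving the native polysaccharide's unchanged. The standard buffer exaggerates the gap.

Proteins can also seem unsuited to storage in silica. The customary Tris buffer captures basic proteins but may yield almost no powder with acidic ones, probably because they attract silica poorly. In glycine buffer, some of those apparent failures are captured well.

In both cases, unlike candidates face one condition, and the one that it suits less is undervalued.

**Exercise**

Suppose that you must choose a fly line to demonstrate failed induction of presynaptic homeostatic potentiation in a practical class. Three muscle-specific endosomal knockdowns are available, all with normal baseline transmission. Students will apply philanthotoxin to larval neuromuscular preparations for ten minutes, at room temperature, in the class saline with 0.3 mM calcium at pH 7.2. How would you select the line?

**Solution**

The genotypes, like the mannans and proteins, may have different working ranges, and the class saline is their standard buffer. Choosing whichever line fails there could give you one that induces potentiation normally but cannot express it in low calcium. The cases share no known mechanism. Moreover, a better buffer alone won't answer this question, because you must distinguish two stages.

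For unknown reasons, a total block at 0.3 mM can disappear at the assumed physiological 1.5 mM. Neither muscle-only knockdown nor a normal baseline excludes this.

Test each line and its control at both concentrations, with and without toxin, under two-electrode voltage clamp at fixed magnesium. Also incubate with toxin at 0.3 mM, then switch to 1.5 mM and record at once. Reject lines that now compensate fully, since their induction appears intact. Prefer one that fails throughout, but tell the class that its failing stage remains unidentified.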